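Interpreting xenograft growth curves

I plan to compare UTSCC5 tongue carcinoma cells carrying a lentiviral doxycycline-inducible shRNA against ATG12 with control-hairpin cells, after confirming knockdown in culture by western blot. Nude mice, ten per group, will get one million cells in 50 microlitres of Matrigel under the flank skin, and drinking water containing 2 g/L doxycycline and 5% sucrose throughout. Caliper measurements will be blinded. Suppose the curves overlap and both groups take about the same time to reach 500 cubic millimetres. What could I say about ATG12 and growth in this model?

Let's imagine we conclude that ATG12 doesn't matter and turn out to be wrong. Working backwards, our western blot describes cells in culture, so the unseen step is whether knockdown lasted in the mouse.

Could it fade? Continuous doxycycline at 2 g/L is ample for subcutaneous tumours if we refresh the water, and the hairpin is integrated. Cells that silence it could take over, but if ATG12 loss seriously slowed growth, that takeover would cost time. As a rough illustration, regrowth from a tenth of the cells costs about three doublings, which we should see as a lag. To get overlapping curves, escape would have to be early and widespread. That is unlikely with a well-selected population, although a modest effect could be hidden.

We should also remember that residual ATG12 can support some autophagy, so our claim concerns depletion and cannot extend to complete loss.

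We could therefore say that ATG12 knockdown did not detectably change establishment or growth to 500 cubic millimetres in UTSCC5 flank xenografts. The likeliest reading is that normal ATG12 levels aren't limiting for growth here. Blotting harvested tumours for ATG12–ATG5, LC3 and p62, allowing for mouse stroma, would document the depletion. Effects on hypoxia or treatment response remain open.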